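At low millimolar concentrations, phosphate crosses mouse jejunum faster inward than outward under the same gradient. Diffusion would be equal both ways, but carrier proteins add to the inward flow. Anyone who attributes all absorption to diffusion overestimates the gut's passive permeability.

Likewise, dye attached to a preparation of virus-like particles may sit mostly on vesicles that purify with them. Improving the reaction can brighten the sample while leaving most of the intended particles dim. In each case, two sources feed one measurement, and one gets all the credit.

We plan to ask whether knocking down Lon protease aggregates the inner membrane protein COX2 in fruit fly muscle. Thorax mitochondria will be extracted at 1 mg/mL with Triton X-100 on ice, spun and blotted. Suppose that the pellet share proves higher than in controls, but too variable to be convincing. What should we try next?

Like inward flow or overall brightness, pelleted COX2 may have two sources: resistant aggregates and readily dispersed material. Adding flies would sharpen the estimate of their sum, and weakening the detergent might enlarge it. Either could make an overstated claim look stronger.

In mammalian cells depleted of LONP1, COX2 pellets after either Triton or dodecyl maltoside, yet sonication largely releases it while aggregated matrix proteins stay insoluble. Incomplete membrane extraction or loose aggregation is the probable reason. Whether flies behave this way needs testing.

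The next experiment should therefore split each lysate. Sonicate one half in detergent, beginning with eight 5-second pulses on ice, and then spin both at 20,000 × g for 15 minutes at 4°C. Increase the pulses until the insoluble share levels off, provided that a known aggregate still pellets and porin is extracted. A surviving excess over controls supports aggregation. An excess that disappears should be reported as detergent-insoluble but sonication-sensitive.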